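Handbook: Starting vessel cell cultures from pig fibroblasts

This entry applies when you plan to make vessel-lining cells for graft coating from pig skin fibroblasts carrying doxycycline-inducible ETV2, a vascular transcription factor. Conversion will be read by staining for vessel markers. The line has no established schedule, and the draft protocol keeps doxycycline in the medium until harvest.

1. Include wells given one short pulse. In zebrafish embryos with body-wide, heat-inducible Etv2, four inductions 12 hours apart erase the muscle-to-vessel response that one produces. Whether pig cells share this behavior is unsettled.
2. Induce other wells continuously for several days, because that yields early vessel cells in some human cultures.
3. Withdraw doxycycline from half of those wells, since withdrawal improves maturation in human fat-derived cells.
4. Measure viability, an early marker such as KDR, and mature vessel markers. Adopt the schedule giving the most living cells at the maturity you need.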